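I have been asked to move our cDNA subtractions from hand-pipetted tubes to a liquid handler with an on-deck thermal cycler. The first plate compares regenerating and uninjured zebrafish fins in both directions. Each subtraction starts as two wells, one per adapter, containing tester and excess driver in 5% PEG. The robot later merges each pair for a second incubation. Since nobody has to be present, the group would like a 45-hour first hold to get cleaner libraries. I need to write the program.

Most people would copy the existing transfers and simply edit the hold time. That could cost me the whole plate. Suppression PCR needs duplexes bearing both adapters, which form only after the merge, and by 45 hours the remaining single strands will barely be annealing. Merging wells of identical buffer will not revive them.

So my program needs an extra dispense that takes PEG to 15% at the merge, raising the effective strand concentration. Using V × (target − current)/(stock − target), each 10 µl pool gets 2.5 µl of 55% stock. I must verify that the robot really delivers something so viscous beneath the oil. Then come 24 hours at 68 °C, with no denaturation, followed by dilution, end filling and nested PCR.

If that dispense proves unreliable, I will cap the first hold near 8 hours. The danger point of roughly 18 hours is not established for our plates, so I will cross several hold times with and without added PEG, checking for product first and then for enrichment of a tester-only spike.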